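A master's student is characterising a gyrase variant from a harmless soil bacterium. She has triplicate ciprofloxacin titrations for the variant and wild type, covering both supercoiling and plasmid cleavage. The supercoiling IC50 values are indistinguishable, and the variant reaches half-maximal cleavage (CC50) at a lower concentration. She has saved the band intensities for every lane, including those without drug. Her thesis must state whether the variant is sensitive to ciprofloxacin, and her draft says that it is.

A cleavage curve has a height and a midpoint, and knowing the midpoint tells you nothing about the height.

**Question 1. Do her two measurements justify the draft?**

Answer: They do not. Ciprofloxacin poisons gyrase by stabilising complexes in which DNA is cut. CC50 is defined against each enzyme's own plateau, so a variant that barely cuts can still have a low value. The drug can also block supercoiling while trapping few complexes, leaving IC50 unchanged. So far she can say that potency appears retained and the classification is undetermined.

**Question 2. What should she calculate from the saved intensities?**

Answer: She needs the net maximal cleavage, A, for each enzyme. She first verifies that enzyme and DNA concentrations were matched and that the titrations saturated. She also checks drug-free supercoiling, since largely inactive protein would give little cleavage too. She then expresses linear plasmid, the product of double-stranded breaks, as a percentage of input DNA, without setting each maximum to 100%. She fits

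cleavage = baseline + A × c^h/(CC50^h + c^h),

where c is drug concentration and h is the Hill slope. Each enzyme gets its own drug-free baseline, because background cleavage can make up most of a low plateau. Finally, she calculates A(variant)/A(wild type), with uncertainty from the replicates.

**Question 3. How should that ratio change her conclusion?**

Answer: A ratio near one, together with preserved potency, supports "sensitive". A ratio of roughly one-fifth or less supports biochemical resistance despite the lower CC50, which is poorly determined when a curve is almost flat. A markedly higher CC50 would also have supported resistance. She should describe smaller losses of height as partial responses. These sizes are only a guide, because few variants and drug classes have been examined and no cutoff is validated. Where possible, she should check in cells differing only at this site, bearing in mind that a sensitive topoisomerase IV, if present, can conceal resistant gyrase.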